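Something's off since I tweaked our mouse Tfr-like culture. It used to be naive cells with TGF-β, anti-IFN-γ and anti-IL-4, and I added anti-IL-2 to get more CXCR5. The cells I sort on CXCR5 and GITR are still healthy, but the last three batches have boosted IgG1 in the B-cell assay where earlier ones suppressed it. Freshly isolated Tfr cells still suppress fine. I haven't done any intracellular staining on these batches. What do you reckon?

You're most likely sorting FoxP3-negative, Tfh-like helpers now. TGF-β can induce both CXCR5 and FoxP3, but FoxP3 needs the cells' own IL-2, so blocking it favours CXCR5 at the expense of regulatory identity. GITR won't distinguish them because activated conventional cells express it too, and your fresh Tfr control shows the assay works.

Stain the sorted cells for FoxP3 and Bcl6, comparing old and new recipes alongside fresh Tfr cells. If FoxP3 is high at sorting, restain after coculture, since they may be losing it there.

For the next batch, return to your old recipe, sort around day 3.5 and recheck suppression. If you need more CXCR5, make sure TGF-β goes in at seeding and titrate it from 5 ng/ml, since yields may vary between labs. Add wells for more cells. Avoid added IL-2, which suppresses CXCR5, and IL-6 plus IL-21, which erode culture-induced FoxP3. Sort on a FoxP3 reporter if you have one. Failing that, start from sorted Tregs, which hold FoxP3 more stably.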